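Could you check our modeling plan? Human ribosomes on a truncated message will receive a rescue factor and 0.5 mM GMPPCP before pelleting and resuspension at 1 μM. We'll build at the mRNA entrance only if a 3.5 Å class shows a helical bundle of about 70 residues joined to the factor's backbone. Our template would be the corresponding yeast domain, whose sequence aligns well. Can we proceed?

An emptied channel that has met abundant nucleotide can invite a mistaken identity. The additive may persist through dilution, leaving a spot that gets named after a homolog's domain.

For that to happen, the density has to be isolated and about 0.5 kDa. You will be building into roughly 8 kDa, with helices and a connection to the chain, which GMPPCP cannot supply. Protein is the right first candidate, and your alignment supports the template.

Go ahead: dock the yeast domain, substitute the human sequence, and refine and validate as usual.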